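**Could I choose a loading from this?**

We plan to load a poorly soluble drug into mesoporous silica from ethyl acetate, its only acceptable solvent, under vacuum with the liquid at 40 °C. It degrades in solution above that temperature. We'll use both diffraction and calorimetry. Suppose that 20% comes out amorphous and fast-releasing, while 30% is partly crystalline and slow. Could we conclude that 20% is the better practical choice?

**Best answer**

Overlooking crystals is the common objection, but you have two complementary methods.

Your plan does resemble a known trap. Solutions concentrated cool saturate early, probably crystallizing before the carrier adsorbs their contents. With heat-stable fenofibrate, you would boil at atmospheric pressure before accepting a lower loading.

Calling a limit premature, though, requires that a hotter process be available. Your drug degrades above 40 °C and the solvent is fixed, so you are already working at the highest temperature it tolerates, as you should.

Yes, that result would favour 20%. Keep the vacuum evaporation at 40 °C, finish drying, and take that powder forward to storage testing.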